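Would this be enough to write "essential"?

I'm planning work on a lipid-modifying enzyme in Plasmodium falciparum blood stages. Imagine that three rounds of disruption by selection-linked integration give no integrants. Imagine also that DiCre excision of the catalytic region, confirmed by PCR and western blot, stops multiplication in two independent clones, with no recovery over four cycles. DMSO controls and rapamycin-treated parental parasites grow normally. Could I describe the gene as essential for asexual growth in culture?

Yes. Your excision experiment would support exactly that statement.

Essentiality claims go wrong when they rest on missing integrants alone. Selection-linked disruption can keep failing for genes the parasite does not need, and in families with few essential members those genes can be most of the failures. With only your three unsuccessful rounds, you would have to leave the gene undetermined.

In your scenario, however, you remove the catalytic region from living parasites and watch them stop multiplying. PCR and the blot establish that the gene was inactivated. The DMSO cultures show that the modified line is otherwise able to grow, the treated parent rules out rapamycin itself, and the second clone guards against a quirk of one line. Whatever prevented integration in the other experiment, that conclusion stands, so you have no reason to troubleshoot those constructs.

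Present the excision PCR, the blot and both clones' growth curves with their controls. Mention the disruption attempts briefly, specify your strain and medium, and call the gene essential for asexual growth under those conditions.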